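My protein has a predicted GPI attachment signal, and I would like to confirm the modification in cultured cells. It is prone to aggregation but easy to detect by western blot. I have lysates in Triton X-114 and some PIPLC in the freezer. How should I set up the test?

The standard assay separates untreated lysate, which can strand a sizeable minority of an aggregated, anchored protein in the aqueous phase. Instead, begin with 45 minutes in 3 M guanidine hydrochloride. Lower this to roughly 0.5 M with Triton X-114 buffer and separate warm. Because even that concentration can stop PIPLC, replace the aqueous phase with enough fresh buffer to reach about 0.04 M. Only then digest, separate again, and check whether detergent signal falls relative to an enzyme-free sample. Support for this recipe is narrow, so validate digestion with an established anchored protein.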